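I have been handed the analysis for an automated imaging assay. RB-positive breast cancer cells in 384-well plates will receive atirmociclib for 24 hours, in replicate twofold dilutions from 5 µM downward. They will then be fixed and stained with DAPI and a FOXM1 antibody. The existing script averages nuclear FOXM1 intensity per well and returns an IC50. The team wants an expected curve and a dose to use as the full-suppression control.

The 5 µM top dose catches my eye, because it is about 25 times the Ki for CDK2 and 15 times that for CDK1. ATP competition raises the requirement, following IC50 = Ki × (1 + [ATP]/Km), and serum binding raises it further, but I cannot assume CDK4 is the only target. Cells that stall in G2/M will be bright for FOXM1 even though they have stopped dividing.

I will therefore predict a fall, a minimum and a possible partial recovery. Defining the top wells as full suppression could distort every normalized value, so I will inspect the means before fitting anything.

Integrated DAPI intensity gives me DNA content in those same wells. I will request parallel phospho-RB staining and growth counts, plus RB-deficient cells and a more selective inhibitor. My control should be a lower dose that gives G1 accumulation and low phospho-RB while largely sparing RB-deficient cells.

The link to other CDKs is only an inference, and the turning point may shift with line and timing, so our own dilutions must locate it.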